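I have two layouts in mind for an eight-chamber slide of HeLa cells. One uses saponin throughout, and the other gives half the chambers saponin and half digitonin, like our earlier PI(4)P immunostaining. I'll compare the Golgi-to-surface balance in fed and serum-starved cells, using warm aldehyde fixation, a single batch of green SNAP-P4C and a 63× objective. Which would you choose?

Unequal dye brightness often spoils such comparisons, but you have one dye and one batch. The second layout, though, borrows a precaution from another assay. A precaution earns its cost only if the present reagent has the weakness it was meant to cover.

Two detergents compensate for antibodies seeing mainly one PI(4)P pool in each. For you, they would halve the chambers scored per pool and replace true per-cell ratios with a ratio of averages, which could conceal a response confined to some cells.

Choose saponin throughout. SNAP-P4C stains surface, Golgi and endosomal pools together, though no one has established why it behaves differently. Fix with warm 4% paraformaldehyde plus 0.2% glutaraldehyde for 20 minutes and quench. Keep the slide on ice for 45–60 minutes in 0.5% saponin, 5% BSA and 500 nM probe, then wash cold and post-fix. Use four fed and four starved chambers, with compartment markers, and report each cell's ratio as a relative index.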